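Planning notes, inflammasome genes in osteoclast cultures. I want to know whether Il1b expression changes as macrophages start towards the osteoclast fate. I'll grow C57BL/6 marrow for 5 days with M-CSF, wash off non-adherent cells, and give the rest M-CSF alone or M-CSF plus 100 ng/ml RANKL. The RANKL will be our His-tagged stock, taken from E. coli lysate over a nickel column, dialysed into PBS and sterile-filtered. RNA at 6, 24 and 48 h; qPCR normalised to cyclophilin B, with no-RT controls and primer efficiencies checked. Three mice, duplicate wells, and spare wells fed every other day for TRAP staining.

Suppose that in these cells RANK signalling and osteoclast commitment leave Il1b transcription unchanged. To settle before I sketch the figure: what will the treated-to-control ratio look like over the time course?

The usual RANKL protocol assumes a cytokine purified to very low endotoxin, so that RANKL is the only difference between wells. Does my stock meet that assumption? It comes from E. coli lysate, LPS readily carries through a nickel column, and neither dialysis nor sterile filtration removes it.

How much would matter? C57BL/6 macrophages have functional TLR4, and Il1b responds to roughly 0.1 ng/ml LPS or less. At 100 ng/ml RANKL, that is only 0.1% contamination by mass, which a single-column preparation could easily exceed. My qPCR controls would not detect this, and TRAP-positive cells would not exclude it. Drift in cyclophilin B should be tiny by comparison.

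I should therefore expect a ratio well above one even though RANK signalling contributes nothing. It will probably be highest at 6 h, roughly tens to hundreds of times control, then decline at 24 and 48 h as the cells become tolerant, possibly without reaching baseline. The height depends on the contamination. Before attributing anything to osteoclast commitment, I'll measure endotoxin and repeat with certified low-endotoxin RANKL, which should give a flat line near one. Induction by my stock that persists with osteoprotegerin but disappears in Tlr4-deficient cells would confirm the cause.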